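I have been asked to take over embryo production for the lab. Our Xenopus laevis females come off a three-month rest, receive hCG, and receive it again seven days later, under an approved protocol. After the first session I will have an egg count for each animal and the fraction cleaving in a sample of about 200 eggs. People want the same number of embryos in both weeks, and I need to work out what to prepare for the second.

My instinct is to brace for small clutches and assume the eggs will be as good as ever. That probably gets both things wrong. With oocytes of all stages in the ovary, a female should repeat her egg count, N, a week later. It is her cleavage proportion, p, that I should discount.

I will pencil in N eggs and 0.65 × p cleavage. For E embryos, I therefore inseminate E / (0.65 × p) eggs. Matching week one means about 1.5 times the eggs and dishes. If we already use every egg, extra dishes per frog achieve nothing, and I need more females.

Single clutches are too erratic to rely on, so I will use several, keep them apart and check cleavage while there is still time to top up.

I trust the unchanged yield more than the one-third drop, which could be pessimistic. After several cycles I will substitute our own ratio of mean cleavage in week two to week one. Same-day rested females sharing the sperm will help me separate re-induction effects from bad days.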